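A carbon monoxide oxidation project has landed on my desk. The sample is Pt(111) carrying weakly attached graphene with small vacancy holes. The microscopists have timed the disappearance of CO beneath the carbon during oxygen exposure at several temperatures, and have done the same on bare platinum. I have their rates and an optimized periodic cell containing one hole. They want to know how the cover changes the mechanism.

These rates arise from a chain of events in which oxygen gets under the sheet, dissociates and reacts, and carbon dioxide leaves. Nothing in that signal tells me how the graphene lines up with the metal. Such alignment can shift a barrier by many tenths of an electronvolt, though I'll have to check the size for graphene myself.

Ordinary relaxation lets the sheet slide for every intermediate, which an anchored flake may not do. Freezing it blocks lifting as well as sliding. I need two limiting cases.

First, I'll build every state from the optimized cell, keeping adsorbates and upper platinum layers mobile. One series leaves the film entirely free, and I'll log how far it slides. The other holds each film atom at its initial x and y, with z free.

Next come nudged elastic bands within each series and on bare platinum, at the coverage where each step occurs. Energies must never cross between series. I'll include oxygen entry and product escape through the hole, because endpoints conceal those barriers and entry might govern everything.

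Then I'll turn free energy barriers into constants using k = (k_BT/h) exp(−ΔG‡/k_BT), with the appropriate site area and pressure factors, and solve the kinetics once per series. To find which steps affect CO removal, I'll scale forward and reverse constants together, preserving equilibrium. Dividing carbon dioxide's formation rate per site by its escape constant will estimate how much stays trapped.

Finally, I'll compare rates and apparent activation energies with the microscopy, remembering that absolute computed rates are uncertain and the data may favor neither treatment. A mechanism supported by both series goes in the report as a conclusion. Anything that depends on the treatment goes in as a range.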